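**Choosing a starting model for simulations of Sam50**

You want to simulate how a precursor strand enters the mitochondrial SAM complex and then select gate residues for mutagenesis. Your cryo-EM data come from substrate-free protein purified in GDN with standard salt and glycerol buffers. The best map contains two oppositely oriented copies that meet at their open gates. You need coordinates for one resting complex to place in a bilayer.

Most people would delete one copy and simulate the other. That copy, however, retains the conformation it had in an artificial dimer, joined through barrel edge strands after extraction. Both the simulations and the mutant choices would inherit its questionable open gate. Classifying out single particles avoids this but discards much of the data.

Make a new sample in which pairing is suppressed from the outset.

1. Put 200 mM arginine in the cold solubilization buffer, confirm pH 8.0, and add detergent last. Do not rely on treating the old sample, because reversal of dimers is unproven.
2. Keep that concentration through affinity washing and elution, then perform size exclusion without it.
3. Compare the concentrated product with an untreated preparation by blue-native PAGE. Use the lowest dose at which single complexes predominate, and verify the subunits by SDS-PAGE.
4. Collect new images and exclude the remaining pairs during two-dimensional classification.

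Build your starting coordinates from the single-complex map, and choose mutations only after examining its gate.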